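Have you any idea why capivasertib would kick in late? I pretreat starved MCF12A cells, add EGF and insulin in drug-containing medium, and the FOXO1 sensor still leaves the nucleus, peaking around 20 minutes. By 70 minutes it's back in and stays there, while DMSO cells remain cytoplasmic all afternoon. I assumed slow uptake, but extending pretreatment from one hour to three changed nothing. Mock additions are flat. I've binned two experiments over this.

My bet is that capivasertib is working from the start, and the early export isn't Akt. In starved MCF10A cells given EGF plus insulin, a FOXO1 sensor can take about an hour to become Akt-specific, probably because other kinases briefly export it too. MCF12A may well do the same, and longer pretreatment wouldn't change that.

To check, try 1 to 2 µM MK-2206, which blocks Akt activation. Blot pPRAS40 T246 at 20 and 70 minutes, since capivasertib raises pAkt itself. Export surviving both drugs with pPRAS40 suppressed suggests another route, possibly SGK or ERK signalling. To pursue that, test each ligand separately and add an SGK or MEK inhibitor.

If pPRAS40 rises early, inhibition is incomplete. Try 1, 3 and 10 µM capivasertib against your current and tenfold lower growth factor doses. Breakthrough should shrink with more drug or less stimulus.

Retrieve those two experiments, as they're probably fine. Score each cell's median from about 90 minutes onward, and use the blot for first-hour Akt activity.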